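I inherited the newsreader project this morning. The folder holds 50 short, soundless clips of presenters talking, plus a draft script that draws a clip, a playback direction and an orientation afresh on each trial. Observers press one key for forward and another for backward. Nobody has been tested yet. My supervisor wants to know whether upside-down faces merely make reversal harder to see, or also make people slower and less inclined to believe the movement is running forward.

If I ran this as written, I could report a bias and a slowdown as facts about face perception when the script had caused them. Observers are effectively judging whether a clip looks normal, and inversion is a glaring way to look abnormal. With orientation jumping around, upright may come to stand for "forward". The jumps may also be distracting, especially on inverted trials. Randomizing protects against neither problem.

1. I will give each orientation its own block and change over only at a break. Half the observers will start upright and half inverted. This is the essential repair.
2. Each block will hold 50 forward and 50 backward trials in random order.
3. Both blocks will use identical footage, which I will tag for blinks. A blink can add roughly half a unit of d′, and clips without one tend to attract "forward" answers even in blocks.
4. The keys will stay inactive until the clip finishes, so viewing time is equal.
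5. For every observer and condition, I need H, the share of forward clips called forward, and F, the share of backward clips called forward. Then d′ = z(H) − z(F) and c = −[z(H) + z(F)]/2, where z converts a proportion to a standard normal quantile. I will take logs of reaction times.
6. I will compare orientations on all three measures and see whether the answer depends on which block came first.
7. I will also compare each c with zero. Two equally negative values would mean a shared liking for "forward", which blocking need not remove.

I expect upright faces to keep their sensitivity advantage, with little left of the other gaps. Still, the mechanisms are hypotheses, and small effects may remain. To establish that the schedule matters, I would randomly allocate people to the draft or revised version, keep trial counts equal, and test the design-by-orientation interaction.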